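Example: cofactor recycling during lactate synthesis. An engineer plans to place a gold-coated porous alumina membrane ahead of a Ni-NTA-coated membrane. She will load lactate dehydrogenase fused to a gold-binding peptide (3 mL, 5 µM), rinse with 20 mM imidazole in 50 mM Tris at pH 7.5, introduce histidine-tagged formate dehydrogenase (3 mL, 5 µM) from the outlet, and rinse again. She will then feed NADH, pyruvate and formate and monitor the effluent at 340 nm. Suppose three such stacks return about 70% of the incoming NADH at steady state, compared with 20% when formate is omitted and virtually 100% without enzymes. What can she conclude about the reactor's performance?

Absorbance at 340 nm reports the NADH remaining after both membranes. The enzyme-free result shows that adsorption and oxidation by the supports are negligible. Without formate, 80% of the NADH is consumed, as expected from pyruvate reduction. With formate, an additional 50% of the feed emerges as NADH. Assigning that difference to regeneration assumes that lactate dehydrogenase consumes about the same amount in both runs.

Formate could break that assumption by inhibiting the enzyme or changing the ionic strength. To explain the whole difference, however, it would have to cut conversion from 80% to 30%, roughly a three- to fivefold loss of activity. Formate is a weak inhibitor, so this is unlikely at ordinary concentrations in a buffered feed, particularly with an enzyme downstream that readily makes NADH from it.

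Some formate dehydrogenase might also reach the gold membrane during loading and regenerate NADH alongside lactate dehydrogenase. Loading from the outlet presents it to the Ni-NTA first, and the gold is already coated with protein, so this should be a minor contribution. It would also mean that lactate production and regeneration were somewhat underestimated. With the enzymes essentially in series, the upstream membrane sees the same NADH and pyruvate in both runs, and the subtraction is sound.

She can conclude that both immobilized enzymes are active and work in sequence. The first stage oxidizes about 80% of the incoming NADH, implying about 0.8 mol of lactate per mole of NADH fed. The second regenerates about (70 − 20)/80, or roughly 63%, of the resulting NAD+, reducing net NADH consumption from 80% to 30%. The 70% figure is overall recovery, including NADH that never reacted. These are single-pass values at the tested feed and flow rate, and demonstrating repeated cofactor use would require recirculation with a lactate measurement.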